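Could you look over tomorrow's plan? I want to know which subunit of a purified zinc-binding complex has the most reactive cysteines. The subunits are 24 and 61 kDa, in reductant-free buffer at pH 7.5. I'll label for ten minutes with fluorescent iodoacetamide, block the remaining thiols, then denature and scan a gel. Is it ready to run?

Overlapping bands would be most people's concern, but 24 and 61 kDa separate easily.

What made me pause is that you infer where a label reacted from where it sits later, with unblocked neighbours around in between. If a label can leave its first carrier, those neighbours collect signal that they never earned. This happens with rabeprazole-type probes at zinc sites. They attach as disulfides, which free thiols attack, dimming the target and lighting up its partner. Such probes need N-ethylmaleimide present from the start.

That transfer requires an exchangeable bond, however, and you won't have one. Iodoacetamide makes a stable thioether with cysteine, which neighbouring thiols cannot displace under these conditions. Each dye stays where it first reacted.

Go ahead in your proposed order: label for ten minutes, block, denature, and compare the bands.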